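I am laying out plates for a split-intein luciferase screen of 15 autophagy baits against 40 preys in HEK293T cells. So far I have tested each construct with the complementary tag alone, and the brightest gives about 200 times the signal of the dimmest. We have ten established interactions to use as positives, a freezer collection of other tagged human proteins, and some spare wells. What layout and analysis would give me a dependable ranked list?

Give your spare wells to about 80 pairs that you expect not to interact, chosen to cover dim, middling and bright constructs. They will show how much light a pair makes without binding, and the whole ranking rests on that.

Call the bait's tag-only signal B and the prey's P. It is tempting to divide each pair's signal S by B × P, but background may increase far less than that product does. The ratio then trades a bias toward abundant proteins for a bias toward scarce ones, and may rank hardly better than raw light.

1. Assemble the negatives so that their B × P values span those of your candidates. Your proteins share a pathway, so pair them with unrelated partners from the freezer.
2. Run negatives, candidates, the ten positives and fresh tag-only controls in a single experiment.
3. Set aside about a quarter of the negatives, spread across the range. Fit **log S = α + β·log(B × P)** to the rest, estimating both coefficients from your own data. Exclude candidates, whose binding could be absorbed into the line.
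4. Compute **log S − α − β·log(B × P)** for every pair and sort downward. In base ten, zero is expected background and one is ten times that.
5. Call hits above the 95th percentile of the negatives' scores. About one non-interactor in twenty will still pass.
6. Plot negative scores against log(B × P), looking for a narrow, flat band with no bend. The reserved negatives are the real test, since the fitted ones have zero slope by construction. Mark candidates outside the range covered.
7. Compare raw, divided and fitted scores by ROC area and by positives recovered at high specificity. The benefit has not been established across cell lines and tag arrangements, and ten positives allow only a rough check.

At a very strict cutoff, be prepared to miss about half of real interactions. Other tag orientations may recover some.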